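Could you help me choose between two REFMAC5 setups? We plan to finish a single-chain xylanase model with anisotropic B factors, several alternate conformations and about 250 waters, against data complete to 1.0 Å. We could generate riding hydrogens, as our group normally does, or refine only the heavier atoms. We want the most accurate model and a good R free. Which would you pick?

You are considering an addition that brings no fitted parameters. That alone doesn't make it harmless, because it still alters what the program minimises. In REFMAC5 at worse than 3 Å, riding hydrogens usually cost about half a point of R free, and are best omitted. Nobody has established why, so what we have to ask is whether your data fall in that range.

At 1.0 Å they are far outside it. At atomic resolution, hydrogen scattering makes a measurable contribution, and well-ordered hydrogens often appear in difference maps. Including them is established practice that generally improves both fit and geometry.

Take your first option. Set MAKE HYDROGEN ALL, let the hydrogens ride on their parent atoms, and carry on with your anisotropic refinement as usual.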